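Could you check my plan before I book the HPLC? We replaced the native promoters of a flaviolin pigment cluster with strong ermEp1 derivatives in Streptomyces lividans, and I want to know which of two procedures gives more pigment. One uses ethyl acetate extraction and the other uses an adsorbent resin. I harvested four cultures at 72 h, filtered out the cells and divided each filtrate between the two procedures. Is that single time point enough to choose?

Yes, it is enough. Harvest time can distort a comparison between strains with different promoters, because replacing native promoters with ermEp1 derivatives can delay production and prolong it by days. If you were ranking this strain against its parent, you would need to follow both until production leveled off.

Your two procedures, however, receive halves of the same cell-free filtrate. Whenever the promoters switched on, both halves began with the same amount of pigment, so an ordinary paired comparison answers your question.

Process equal volumes, bring the extracts to the same final volume in the same solvent, and inject them in random order. Include a blank for each procedure and check that the peaks lie within the detector's linear range. For each culture, subtract the amount recovered with ethyl acetate from the amount recovered with resin. Report the mean of the four differences with its paired 95% confidence interval. Choose the procedure that recovers more, or the more convenient one if the difference is too small to matter.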